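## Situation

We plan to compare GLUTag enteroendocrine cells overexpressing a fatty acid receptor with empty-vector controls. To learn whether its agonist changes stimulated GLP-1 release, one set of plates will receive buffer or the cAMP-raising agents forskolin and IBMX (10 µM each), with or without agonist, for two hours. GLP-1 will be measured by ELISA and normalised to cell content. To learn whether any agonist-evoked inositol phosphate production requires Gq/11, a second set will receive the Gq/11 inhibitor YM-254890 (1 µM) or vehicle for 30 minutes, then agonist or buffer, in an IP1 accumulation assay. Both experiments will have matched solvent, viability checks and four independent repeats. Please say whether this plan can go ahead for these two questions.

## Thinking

The first thing to test is whether forskolin and IBMX could drive secretion so hard that the agonist has no room to act. From general knowledge of GLUTag cells, 10 µM of each is a strong stimulus, but two hours normally releases only part of the stored GLP-1, and calcium and protein kinase C signals can still add to it. Your buffer arms would also reveal an agonist effect without raised cAMP, so a ceiling is no reason to redesign.

Could the cells' own receptors confuse the comparison? GLUTag cells are known to express fatty acid receptors, so the empty-vector cells may respond too. That would be interpretable, because the difference between the lines shows what overexpression contributes. Overexpression might also alter hormone stores, and a lipid-like agonist might make cells leak, but normalising to content and checking viability address those possibilities.

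For the second question, I would worry if the inhibitor could fail quietly, making a Gq/11 response look independent. However, 1 µM YM-254890 for 30 minutes is ordinarily ample, and it is selective enough for loss of the response to support your conclusion. It could lower basal IP1 if the overexpressed receptor is constitutively active, which might be mistaken for blockade of the agonist. Your inhibitor-plus-buffer wells settle that by giving the treated cells their own baseline. A contribution from Gi through its beta-gamma subunits would not undermine the reading either, since you are asking whether Gq/11 is required, which allows for other inputs.

The remaining possibility is a mismatch between the experiments, since secretion is measured with raised cAMP and IP1 without it. That would matter if you were claiming that Gq/11 mediates the change in GLP-1 release. You have posed two separate questions, however, and each has its own direct comparison, with matched solvent and independent repeats.

None of these objections survives the design you describe, and I am confident that it suits both questions. Go ahead as planned.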